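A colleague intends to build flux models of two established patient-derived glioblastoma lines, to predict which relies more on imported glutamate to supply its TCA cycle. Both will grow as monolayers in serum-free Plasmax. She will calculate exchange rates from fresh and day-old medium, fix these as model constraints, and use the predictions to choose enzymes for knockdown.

The knockdown choices depend on the glutamate constraint, so secure that first. Certain cultures of this type strip out the medium's roughly 100 µM glutamate in about three hours. Spreading that loss across a day gives about an eighth of the real rate, or less, and both models could simply inherit the medium recipe. A steady-state model would also assume continuous import when the cells probably have almost nothing to import for 21 hours.

Not every lab sees this. She should measure both lines at 0, 1, 3 and 24 hours under her normal conditions, beside coated wells containing only medium. A steady decline with plenty remaining justifies her plan, while a plateau or later exhaustion calls for extra points.

For fast clearance, the working practice, not yet benchmarked against endpoints, is to sample repeatedly within three hours. She should take the initial linear loss per hour, subtract the cell-free loss, multiply by volume and divide by protein. She should then model the freshly fed state with that rate, entering any value from an exhausted sample only as a minimum.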